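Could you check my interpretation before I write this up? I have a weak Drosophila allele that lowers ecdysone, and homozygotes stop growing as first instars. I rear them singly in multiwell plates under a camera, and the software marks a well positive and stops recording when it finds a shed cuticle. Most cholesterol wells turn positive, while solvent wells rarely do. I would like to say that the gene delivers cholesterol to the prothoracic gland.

Keep recording past that molt, and score the furthest stage each larva reaches. Extra substrate can drive a generally weak pathway through one molt in most animals, so your positives cannot locate the fault.

Run solvent, cholesterol, 7-dehydrocholesterol, later intermediates if available, and ecdysone. On day 5 at 25°C, compare each precursor's third-instar fraction with ecdysone's. Essentially normal development on cholesterol would support your delivery idea. An abrupt rise between successive compounds brackets the last limiting step. Steadily improving rescue suggests weakness throughout, which you should check against ring gland enzyme transcripts.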